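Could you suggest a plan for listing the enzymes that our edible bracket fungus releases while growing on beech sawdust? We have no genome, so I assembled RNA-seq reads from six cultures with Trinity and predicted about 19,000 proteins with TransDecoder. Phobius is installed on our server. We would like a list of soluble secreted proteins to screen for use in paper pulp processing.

The usual plan is to run Phobius once and keep the proteins with signal peptides, but this misses some secreted enzymes. TransDecoder can begin translating upstream of the true start codon. The added residues push a signal peptide inward, where Phobius may call it a transmembrane helix.

Run Phobius on everything, including 5′-partial ORFs, and discard nothing yet. Collect proteins with no signal peptide but a helix beginning within roughly 70 residues of the N-terminus. In each, find the nearest methionine upstream of the helix, delete everything before it, and log the edit. Mark proteins without such a methionine as unresolved.

Rerun Phobius and accept a new start only if a signal peptide appears. Flag these proteins, add them to your original positives, and then remove any with remaining helices.

The 70-residue window is untested, so widen it if rescues are still common at its edge. A trimmed membrane anchor can also imitate a signal peptide. Before screening a rescued enzyme, check that homologs start nearby and that a second predictor supports cleavage.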